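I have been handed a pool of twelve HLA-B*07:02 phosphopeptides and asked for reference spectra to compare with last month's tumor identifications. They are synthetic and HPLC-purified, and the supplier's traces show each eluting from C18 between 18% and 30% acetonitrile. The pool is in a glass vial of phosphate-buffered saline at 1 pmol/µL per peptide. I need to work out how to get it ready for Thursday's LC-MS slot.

HLA phosphopeptides make me think of a hydrophilic interaction (HILIC) tip. That is worth using on peptides immunopurified from a lysate, where C18 can let the hydrophilic ones escape while concentrating detergents and polymers that suppress ionization. But these were synthesized and purified, so they have never met lysis detergent, and their traces show that C18 holds them all. I only have salt to remove, and ordinary desalting will do it.

There is also no cellular DNA to digest. Since every peptide is already phosphorylated, I need no iron enrichment, and therefore no esterification.

1. I will wet a C18 tip with 50 µL of methanol, followed by 50 µL of 80% acetonitrile with 0.1% trifluoroacetic acid (TFA).

2. I will equilibrate it twice with 50 µL of 0.1% TFA, keeping the bed wet.

3. I will dilute 5 µL of the pool into 45 µL of 0.5% TFA, check that the pH is below 3, and load it slowly. I will keep the flow-through until the run is finished.

4. I will wash twice with 50 µL of 0.1% TFA to clear the phosphate and chloride.

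5. I will elute twice with 25 µL of 50% acetonitrile with 0.1% TFA. With no β2-microglobulin to leave behind, I have no reason to use a weaker eluent.

6. I will dry the eluate, dissolve it in 100 µL of 0.1% formic acid, and inject 1 µL, nominally 50 fmol of each peptide, using last month's gradient and fragmentation settings.

7. I will confirm that all twelve precursors appear and that their fragments locate the phosphates. Then I will run blanks so that the standards do not carry over into anyone's biological sample.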